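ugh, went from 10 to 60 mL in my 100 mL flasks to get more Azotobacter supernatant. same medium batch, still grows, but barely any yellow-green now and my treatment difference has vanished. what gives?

They're almost certainly short of oxygen. At 60 mL in a 100 mL flask you have six times the liquid with less surface and poorer swirling, and Azotobacter has a huge oxygen demand. It can still grow, but slower growth and respiration reduce its need for iron, so it makes less of the yellow-green siderophore (azotobactin, if it's A. vinelandii). With the controls barely producing, your treatment has little to change.

- The safest fix is six flasks at 10 mL, pooled at harvest. Count each pool as one replicate.
- For fewer flasks, put 50 to 60 mL in a 500 mL flask at 200 to 250 rpm with a breathable closure. Check it against a 10 mL culture first.
- Acid-wash any different flasks and rinse with ultrapure water, since trace iron also shuts the pigment off.

To confirm, run 10 and 60 mL in your usual flasks alongside 60 mL in a 500 mL flask, all from one starter at the same inoculum percentage. If the color returns in the big flask, it was aeration. Compare supernatant absorbance at 380 nm per OD600 at your usual harvest and a day later, in case the fuller cultures are just lagging.

If even the 10 mL culture stays pale, suspect iron from the glassware or inoculum, and restart with washed cells from a low-iron preculture.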